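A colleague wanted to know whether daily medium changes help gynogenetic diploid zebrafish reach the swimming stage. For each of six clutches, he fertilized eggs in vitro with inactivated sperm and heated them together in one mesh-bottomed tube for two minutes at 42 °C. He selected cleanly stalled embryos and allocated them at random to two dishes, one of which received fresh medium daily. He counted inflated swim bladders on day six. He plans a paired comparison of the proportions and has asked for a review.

The main thing to rule out in a comparison of heat-doubled embryos is a difference in the stage heated. Tolerance peaks for about two minutes between pronuclear fusion and first prophase, around 18 minutes after fertilization at 28 °C. Groups shocked a few minutes apart can therefore differ in health even when they stall equally well. Had each care routine received its own separately shocked batch, timing could have passed for an effect of care.

In this design, each pair of dishes came from one tube and was allocated at random after heating. Both dishes share the same shock, and any variation in stage among their embryos is distributed by chance. The planned analysis is sound, and he should proceed as follows.

1. List the number of embryos allocated to each dish and the number with inflated swim bladders on day six.
2. Divide the second count by the first. Embryos that died or became malformed after allocation stay in the denominator.
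3. Within each clutch, subtract the proportion in the unchanged dish from that in the refreshed dish.
4. Plot the six differences and look for extreme values. The clutch is the replicate, since embryos sharing a dish are not independent.
5. Calculate the mean difference, d, and the sample standard deviation of the differences, s. The standard error is s/√6.
6. If the differences show no strong skew or outlier, calculate t = d/(s/√6), with five degrees of freedom. The 95% confidence interval is d ± 2.57 × s/√6.
7. Report the estimate, interval, raw counts and shock conditions, stating that the proportions refer to selected embryos.

An interval wholly above zero would support daily changes under these conditions. A wide interval spanning zero would leave the matter open. He needs no staging series or additional shock times to answer his question.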